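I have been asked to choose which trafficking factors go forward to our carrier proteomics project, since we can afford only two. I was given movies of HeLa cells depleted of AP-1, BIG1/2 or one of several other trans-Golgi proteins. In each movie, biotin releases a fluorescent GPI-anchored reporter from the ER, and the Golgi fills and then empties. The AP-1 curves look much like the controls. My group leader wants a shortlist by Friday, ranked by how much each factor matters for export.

If I rank these curves, AP-1 gets dropped. But they only tell me how fast the Golgi empties. Without AP-1 or BIG1/2, cargo can drain through microtubule-dependent, apparently unsorted tubules, so an important factor could finish last.

I need each depletion and its control imaged with and without 10 µM nocodazole, applied four hours before release and maintained. I will confirm that controls still export, mask all the scattered stacks, and measure arrival separately. Over two hours, I will fit the decline from the peak to F(t) = A·exp(−t/τ) + C, or report the fraction retained if nothing declines. If τ(depleted)/τ(control) is larger in nocodazole across independent experiments, that suggests a bypass, and the factor stays in contention.

Meanwhile, I can search the existing movies for excess tubules, then co-release VSVG to see whether normally separate cargoes share them.

Nocodazole ratios will not give me shares of normal traffic, and the other candidates may not be masked at all. Friday's list must be provisional, with unchanged curves marked as unresolved.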